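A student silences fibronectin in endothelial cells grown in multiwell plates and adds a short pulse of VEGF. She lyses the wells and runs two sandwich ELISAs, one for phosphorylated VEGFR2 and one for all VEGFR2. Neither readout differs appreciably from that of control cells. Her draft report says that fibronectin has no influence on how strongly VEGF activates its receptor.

**Does her conclusion follow?**

It does not yet follow. Both ELISAs sample whole cells, whereas VEGF reaches only surface receptors. Matrix loss can alter that pool without altering the total, concealing an opposite change in activation.

**What should she add?**

She should treat parallel, unstimulated wells with membrane-impermeable biotin, quench, lyse, and assay streptavidin-captured VEGFR2 against a stable surface control.

**What should she report?**

She should give phospho/total (R), surface receptor (S) and, since totals match, R/S, all relative to control within each replicate. R describes net phosphorylation, while R/S estimates activation per accessible receptor.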